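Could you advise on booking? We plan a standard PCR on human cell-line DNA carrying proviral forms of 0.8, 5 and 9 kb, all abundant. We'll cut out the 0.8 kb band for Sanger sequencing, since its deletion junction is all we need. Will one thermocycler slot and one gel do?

Your targets differ in length and share primers, and in such mixtures a small advantage in copying can build up over the cycles. That matters when rare proviruses of every size must reach a sequencing library. There, four ten-cycle rounds with bead cleanups and one-third transfers keep the long ones, probably by renewing the reaction conditions, and we would book extra time for them.

Your long forms may well fade, but you want only the shortest, which any length advantage favours. Its junction will read the same whether the upper bands are strong or absent. Book the single slot, run your usual uninterrupted program, and send us the purified 0.8 kb band.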